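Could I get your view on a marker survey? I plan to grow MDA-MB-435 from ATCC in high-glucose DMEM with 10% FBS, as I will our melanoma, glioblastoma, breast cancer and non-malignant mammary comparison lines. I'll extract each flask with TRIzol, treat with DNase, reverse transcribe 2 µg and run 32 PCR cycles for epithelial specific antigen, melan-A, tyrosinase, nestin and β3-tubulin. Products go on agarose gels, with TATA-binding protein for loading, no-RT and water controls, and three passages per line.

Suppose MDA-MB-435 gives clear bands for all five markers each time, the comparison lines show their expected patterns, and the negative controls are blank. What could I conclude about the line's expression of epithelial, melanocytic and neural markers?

The first thing I notice is the line itself. MDA-MB-435 was long treated as breast cancer, but the available stocks derive from the M14 melanoma. Does that undermine your survey? It would if you were arguing that breast cancer cells can switch on other lineages. You're asking what this line expresses, though, and its origin doesn't make the bands any less real. It just makes melan-A and tyrosinase unsurprising, and nestin and β3-tubulin are also common in melanoma, which arises from a neural crest lineage.

The blank no-RT and water lanes argue against genomic DNA and reagent contamination, the comparison lines show that the assays discriminate, and three passages show that the pattern is stable.

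So you could conclude that, in this medium, MDA-MB-435 cultures reproducibly express transcripts for all five epithelial, melanocytic and neural markers. Bands at 32 cycles establish presence in the population, rather than abundance, protein or co-expression in single cells. I'd report it that way, describing the line as melanoma-derived.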